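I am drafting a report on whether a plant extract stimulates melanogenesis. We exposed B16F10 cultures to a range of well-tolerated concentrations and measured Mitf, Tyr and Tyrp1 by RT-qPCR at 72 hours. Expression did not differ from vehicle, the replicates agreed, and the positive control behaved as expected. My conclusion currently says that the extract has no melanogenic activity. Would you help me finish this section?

For now, write "no induction alone, potentiation untested". Melanocytes in skin receive keratinocyte signals, including αMSH, which your monoculture omits. An extract that enhances those signals can therefore look inert, even beside a successful control that stimulates cells directly.

To settle the matter, find the largest αMSH concentration that changes neither transcripts, tyrosinase activity nor melanin. Search between 0.02 and 20 nM, with 0.2 nM as your first guess. Then rerun your dose series with and without this priming dose, alongside vehicle, priming alone and 20 nM αMSH. Dose both agents together, equalize solvent, use phenol red-free medium and keep your harvest time.

When calculating 2^(−ΔΔCt) for primed samples, use priming alone as the calibrator. Look for an extract-by-αMSH interaction in a two-way ANOVA of ΔCt, and follow any dose-dependent rise with primed enzyme and melanin measurements.

Co-culture with HaCaT keratinocytes offers a second check, although it needs mouse-specific target and reference primers and may be less sensitive. Experience with either approach is limited, so your extract may still prove negative.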